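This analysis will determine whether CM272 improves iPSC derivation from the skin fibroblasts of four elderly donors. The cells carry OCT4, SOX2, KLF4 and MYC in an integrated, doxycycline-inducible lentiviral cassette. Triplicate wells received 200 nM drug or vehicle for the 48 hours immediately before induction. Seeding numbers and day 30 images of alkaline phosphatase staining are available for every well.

We will compare drug with vehicle in the standard way, having confirmed that the factors come from integrated DNA. CM272 can eliminate colonies when added after Sendai transduction, probably because it induces interferon genes that restrict replicating RNA. Our cassette needs no RNA replication, and the drug is not expected to alter its expression.

For each well, we will divide positive colonies by cells seeded. We will then divide mean treated efficiency by mean vehicle efficiency within each donor and summarize those ratios, treating donors as the biological replicates.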